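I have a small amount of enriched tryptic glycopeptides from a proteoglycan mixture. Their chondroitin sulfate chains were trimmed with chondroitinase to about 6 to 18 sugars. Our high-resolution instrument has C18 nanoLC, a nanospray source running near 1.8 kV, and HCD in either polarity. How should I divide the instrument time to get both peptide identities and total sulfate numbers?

Your gentle nanospray is what matters here. Sulfate loss appears limited in such a source, although it is extensive during HCD. Spend the whole run in positive mode, because negative scans sequence peptides poorly and cost cycle time.

Identify each peptide by HCD, then count sulfates from the neutral MS1 mass: s = (M − peptide − 993.2809 − 379.1115k)/79.9568, where k counts disaccharides beyond the hexasaccharide. Subtract phosphate and other modifications first.

This rests on one setup, so check whether precursors one sulfate apart coelute exactly, which may indicate source loss.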